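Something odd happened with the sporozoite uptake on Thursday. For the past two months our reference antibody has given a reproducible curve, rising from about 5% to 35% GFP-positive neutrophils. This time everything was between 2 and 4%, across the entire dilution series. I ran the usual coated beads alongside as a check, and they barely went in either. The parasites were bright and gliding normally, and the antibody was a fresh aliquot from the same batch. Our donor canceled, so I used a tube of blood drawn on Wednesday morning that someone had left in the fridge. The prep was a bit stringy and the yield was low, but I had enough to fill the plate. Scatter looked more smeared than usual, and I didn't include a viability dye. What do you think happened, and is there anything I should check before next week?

The day-old, refrigerated blood is almost certainly the problem. Neutrophils lose function within hours, and overnight cold storage promotes clumping and death. The stringiness was probably DNA from dead cells, which fits the low yield and smeared scatter. Since the beads failed too, I wouldn't suspect the parasites or antibody, and I'd exclude this run.

For next week:

- Use fresh blood, kept at room temperature, and start isolation within about two hours. Run the assay as soon as the cells are ready.
- Count with trypan blue before committing sporozoites. Look for at least 95% viability and a smooth suspension.
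- Add a fixable viability dye before fixation and a neutrophil marker such as CD66b. Early apoptotic cells still exclude dye, so low CD16 is a useful extra warning.
- Keep the coated beads and the reference curve on the plate, with a no-antibody control.

If you can, run beads alone on fresh cells beforehand. Normal uptake would settle it without costing any parasites. If fresh cells also fail, try new medium and isolation reagents, check the red cell lysis time and incubator temperature, and then try a second donor.

It's worth booking a backup donor. If both cancel, postpone the dissection, since DNase can clear the strings but won't restore neutrophil function.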